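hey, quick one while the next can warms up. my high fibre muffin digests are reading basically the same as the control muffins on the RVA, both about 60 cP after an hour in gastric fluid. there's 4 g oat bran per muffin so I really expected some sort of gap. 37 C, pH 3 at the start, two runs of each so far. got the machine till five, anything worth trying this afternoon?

Your result is probably real. Four grams of oat bran supplies only about 0.3 g of beta-glucan, so a 60 g muffin diluted fourfold gives roughly 0.1% at best, and only some of that dissolves in an hour. Also, 60 cP is near the bottom of the RVA's useful range, where small differences disappear.

I'd use this afternoon for a positive control. Read gastric fluid alone for five minutes at 37 °C and 160 rpm. Then cook 2 g of your bran in 25 mL of water at 95 °C for ten minutes, cool to 37 °C and read that. If it's thick and the blank is close to your digests, dose and sensitivity are the likely limits. If it's thin too, check the zero and paddle coupling. Cooked starch contributes, so add amylase if you have some and see how much viscosity survives.

Next, run one of each muffin at double the solids. Check the pH at ten minutes and at the end, because muffin buffers the acid and can stall pepsin.

If they still match, spin down the digests and compare supernatants on a rheometer another day, ideally after an intestinal phase, which releases more beta-glucan. For a clear gap on the RVA, you'll probably need nearer 15 to 20 g of bran per muffin, or a beta-glucan concentrate.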